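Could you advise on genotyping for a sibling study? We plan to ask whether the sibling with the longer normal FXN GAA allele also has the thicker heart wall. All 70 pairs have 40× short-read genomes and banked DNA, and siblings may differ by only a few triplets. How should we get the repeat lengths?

Sequence long-read amplicons from both siblings in every pair, keeping the genomes for SNP haplotypes. Short-read callers can get longer normal alleles wrong at this Alu-embedded repeat, or omit them altogether, even when they fit inside a read. That could erase or reverse a sibling difference.

Run long-range PCR, collect around 3,000 nanopore reads through the repeat per sibling, and genotype with TRGT. Use a single basecalling model for all families. Systematic errors survive any depth, so send a subset for capillary sizing before you treat the counts as exact.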